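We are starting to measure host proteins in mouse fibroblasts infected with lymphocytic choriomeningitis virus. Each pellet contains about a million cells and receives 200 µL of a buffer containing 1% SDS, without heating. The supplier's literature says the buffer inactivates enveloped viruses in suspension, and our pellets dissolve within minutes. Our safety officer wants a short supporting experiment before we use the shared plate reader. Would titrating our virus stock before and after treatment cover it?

A quick negative from treated stock could lead you to certify lysates that still contain live virus. Neither activity against free particles nor the strength of a denaturant establishes what happens in infected cells. Hantavirus monolayers, for example, can stay infectious after 30 minutes in unheated 1% SDS, while gentler 0.5% NP-40 can bring them below detection. The reason is unknown, and that limited evidence cannot choose a buffer for your arenavirus. Your experiment needs to use the pellets themselves.

1. Write down the full buffer recipe, temperature, mixing and contact time. You could include NP-40 as a second candidate, with no assumption that it will pass.
2. Within containment, treat at least three infected pellets at the largest cell number and lowest buffer volume you will permit. This match to your real samples matters most.
3. Give equivalent pellets saline, and carry them through every later step to show that handling preserves infectivity.
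4. Dilute each sample and concentrate it on a 100-kDa ultrafilter, then repeat.
5. Add a small amount of virus to uninfected lysate cleaned up the same way. Retained detergent could suppress infection and create a false pass, which this control would expose.
6. Put the retained material onto fresh susceptible cells. Allow at least 7–9 days, preferably with additional passages, and confirm that the schedule suits your virus.
7. Assay the culture fluid by plaque immunostaining with an antibody against your virus, as infection may be invisible otherwise.
8. Call the run valid only if both controls grow, and fail the treatment if any treated replicate is positive. Do not convert these titres into percentage killing, because survivors have multiplied.

Use the shared reader once your safety officer approves the result. Larger pellets, tissues or altered buffers would each need a separate test.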